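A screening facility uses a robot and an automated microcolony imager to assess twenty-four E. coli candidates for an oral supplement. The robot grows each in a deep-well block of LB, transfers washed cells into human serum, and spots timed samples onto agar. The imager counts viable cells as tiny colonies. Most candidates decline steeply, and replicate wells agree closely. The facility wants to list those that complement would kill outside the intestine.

**Question 1. Do the precise counts justify the list?**

They do not, because every replicate shares the same growth history. A strain that serum kills after LB can multiply in serum after glucose minimal medium, whichever instrument counts it. The size of the change depends on the strain, so the software cannot apply a standard correction.

**Question 2. How should the run be redesigned?**

The essential change is a second growth block. Wash the starters and dilute them 1:100 into both LB and M9 salts containing 0.4% glucose, 2 mM MgSO₄ and 0.1 mM CaCl₂. Add only required supplements, omitting iron, yeast extract and casamino acids. Put sensitive and resistant controls in both blocks and verify their behavior in each.

Incubate for 16–24 hours at 37°C, matching phase by growth curves. Wash twice in PBS, then dilute to about 10⁶ CFU/mL in PBS with calcium and magnesium, using a density calibration for each strain and medium. Remove any rich-broth recovery step from the robot's program.

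Promptly combine 10 µL of cells with 90 µL of normal or heat-inactivated serum from one pool. Spot dilutions at zero, one and three hours, and repeat on different days.

**Question 3. How should candidates be classified and confirmed?**

Compute F = CFU(t)/CFU(0), disabling any 100% ceiling. Values below, near and above one mean killing, persistence and replication, respectively. Estimate complement's effect as log₁₀(F in inactivated serum/F in normal serum). Show both media, and classify by the highest survival in normal serum.

Where feasible, and especially when media disagree, colonize germ-free mice with a single candidate for five days. Suspend fresh feces, spin gently to remove debris, wash the bacteria, and assay without culturing. Such cells tend to respond like M9 cultures, although this is known only for a few strains in mice lacking other microbes. Replication identifies a hazard without establishing human disease.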